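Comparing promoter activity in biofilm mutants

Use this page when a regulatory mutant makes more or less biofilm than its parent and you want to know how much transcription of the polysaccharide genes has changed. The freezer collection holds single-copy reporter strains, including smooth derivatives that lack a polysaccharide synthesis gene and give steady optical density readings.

People usually compare two smooth strains and assume their shared deletion cancels, but it can interact with the regulatory mutation and create an effect.

1. Put the reporter in matrix-intact parent and mutant, because these represent the biofilm.
2. Grow both pairs under the phenotype's conditions, since aeration can change regulation.
3. Disperse whole cultures before measuring, because clumps distort biomass readings.
4. Take the fold change and confidence interval from the intact pair.
5. Test regulator-by-background interaction by two-way ANOVA on log activity, since little is known about how often the pairs disagree.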